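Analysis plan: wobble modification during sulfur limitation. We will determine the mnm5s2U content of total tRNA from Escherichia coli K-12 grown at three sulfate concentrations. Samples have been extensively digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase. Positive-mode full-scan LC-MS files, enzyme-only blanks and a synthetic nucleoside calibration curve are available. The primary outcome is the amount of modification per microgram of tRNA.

Alongside the nucleoside (m/z 304.096) and its dinucleotide (610.121), we will search whole chromatograms at 458.1 ±0.2. Digestion can divert mnm5s2U into this unidentified +154 Da product, causing undercounting despite little remaining dinucleotide and good spike recovery. Because evidence is limited to one laboratory, we will verify candidates using isotopes, base fragments and blanks, and apply no fixed correction. Totals will sum area divided by response factor for each form, and will be labeled semiquantitative if equal responses are assumed. If substantial extra forms remain uncalibrated, free mnm5s2U will represent a lower bound.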